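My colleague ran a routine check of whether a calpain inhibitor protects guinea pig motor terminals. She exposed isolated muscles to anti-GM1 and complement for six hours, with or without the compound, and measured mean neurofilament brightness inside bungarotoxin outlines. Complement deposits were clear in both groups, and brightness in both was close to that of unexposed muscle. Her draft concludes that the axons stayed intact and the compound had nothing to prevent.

That conclusion needs a look at the branches. Broken neurofilament can linger and stain at this stage, so ordinary brightness is compatible with severe damage. Whether guinea pig terminals behave this way is uncertain, and she should compare exposed with unexposed stacks to find out.

If they do, she should fix her criteria, mask the labels and grade at least 100 bungarotoxin-selected endplates per muscle as continuous, fragmented or empty. Only continuous terminals count as preserved. Their percentage of the total, with animals as replicates, should decide whether the compound helped.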